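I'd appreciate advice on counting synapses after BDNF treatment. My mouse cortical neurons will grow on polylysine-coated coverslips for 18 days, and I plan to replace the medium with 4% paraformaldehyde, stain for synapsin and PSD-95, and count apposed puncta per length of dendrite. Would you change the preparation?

Your preparation suits the question. Formaldehyde causes clumping when isolated synaptosomes are fixed in suspension, and those free particles also aggregate during pelleting and standing, creating false pairs. Your synapses belong to neurons anchored to a coverslip, so they cannot drift together, and you need no alternative fixative or aggregation control.

Fix treated and control cultures for the same time, about 10 to 15 minutes, then wash, permeabilize, block and stain. Keep imaging settings and thresholds identical, and go ahead with paraformaldehyde.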